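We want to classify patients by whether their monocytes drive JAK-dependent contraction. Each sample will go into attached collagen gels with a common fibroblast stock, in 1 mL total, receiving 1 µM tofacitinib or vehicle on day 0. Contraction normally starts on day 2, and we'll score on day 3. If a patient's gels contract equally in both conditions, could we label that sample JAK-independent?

Best answer: That label would stretch a result from one dosing time across the whole course of a delayed response. Interacting cells may pass through several signaling states, and indifference to a drug introduced in one doesn't establish indifference in the next.

Your day 0 treatment is known to leave contraction intact even in co-cultures that are strongly inhibited by tofacitinib added on day 1. You could therefore misclassify responsive samples wholesale. Why this happens is an open question, and the direction depends on the inhibitor: TGF-β receptor blockade succeeds on day 0 and fails on day 1.

Test timing within each patient's sample. Split it into vehicle, 0 h and 24 h triplicates, keeping the last unexposed until you add 10 µL of 100 µM drug to its existing medium. Patients' kinetics may differ, so check that their vehicle gels haven't started shrinking by then. Base the classification on the delayed arm, and require phospho-STAT3 suppression in parallel gels before recording any sample as unresponsive.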